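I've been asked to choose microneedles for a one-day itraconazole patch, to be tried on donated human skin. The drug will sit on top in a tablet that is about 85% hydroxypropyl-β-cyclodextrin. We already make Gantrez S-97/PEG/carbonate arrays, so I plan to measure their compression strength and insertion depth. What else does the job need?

I need to see them after wear. This gel passes dry tests, yet leaves tips in excised pig skin after 24 hours under olanzapine tablets this rich in cyclodextrin. My drug and skin differ, but I can't count on that helping. I'll start with citric-acid-crosslinked PVA/PVP, which stays whole under those tablets. I'll run five arrays with my tablet and five with glucose in human skin over 37 °C buffer for 24 hours, remove them identically, and count missing tips and embedded fragments microscopically. If my tablet dissolves and every needle emerges whole, I'll keep the pair.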